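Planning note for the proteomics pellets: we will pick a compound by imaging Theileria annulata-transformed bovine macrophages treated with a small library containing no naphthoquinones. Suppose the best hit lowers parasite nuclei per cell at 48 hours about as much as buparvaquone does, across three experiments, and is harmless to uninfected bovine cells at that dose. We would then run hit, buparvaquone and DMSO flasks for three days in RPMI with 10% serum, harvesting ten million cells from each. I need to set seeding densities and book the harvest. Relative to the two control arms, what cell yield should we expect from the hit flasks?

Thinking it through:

The natural expectation is that the hit will yield about as few cells as buparvaquone. These macrophages depend on the schizont to keep proliferating, and buparvaquone damages it so that they arrest and begin to die. General toxicity from your hit seems a small concern given the uninfected cells, and matched DMSO covers the solvent. Serum binding should not shift potency much if the screen used the same medium.

But what does ranking by nuclei per cell select for? That number reflects both parasite nuclear replication and host division, because the schizont is split between daughter cells at each mitosis. A compound that stops parasite nuclei multiplying while leaving the schizont's transforming signals intact would roughly halve the count with each host doubling. Two doublings in 48 hours could give a striking hit with little slowing of the culture. Indeed, continued host growth would improve its score, whereas arrest removes that dilution.

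Matching buparvaquone on this readout therefore does not imply matching its effect on growth. With no naphthoquinones in the library, there is also no particular reason to assume a shared mechanism, although other scaffolds can inhibit cytochrome b or kill the parasite another way. If dilution is responsible, growth should falter once cells run short of functional parasite, but much of that could come after your harvest.

My expectation, held with moderate confidence, is a yield clearly above buparvaquone and possibly close to DMSO at three days. I would provisionally seed the hit flasks like the DMSO flasks, reserve heavy seeding for buparvaquone, and book one harvest for all three. Seeding the hit heavily could overgrow it and give you a proteome of crowding and nutrient depletion. Before fixing flask numbers, count host nuclei per field in the 48-hour screening images, which should show which control your hit follows.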